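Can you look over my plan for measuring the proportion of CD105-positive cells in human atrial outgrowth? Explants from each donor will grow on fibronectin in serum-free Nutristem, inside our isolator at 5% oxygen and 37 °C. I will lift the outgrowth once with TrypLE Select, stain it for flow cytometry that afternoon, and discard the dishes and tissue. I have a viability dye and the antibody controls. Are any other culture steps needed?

No further culture steps are needed. There is a problem with this system, but it arises when people keep the explants in the same dish for a second harvest. Later outgrowth is then sparse or clumped, even though cells can still be emerging, probably because the enzyme has taken away the coating. Those dishes should receive 10 µg/mL fibronectin in saline for 30 minutes after collection, which gives a robust second harvest.

You will discard the tissue after one collection. The first harvest is normal, and nothing has to grow back, so the original coating is all you need.

1. Coat the dishes with fibronectin by your usual procedure and plate the atrial fragments in complete Nutristem.
2. Keep them in the isolator at 5% oxygen and 37 °C, feeding on your normal schedule. Use the same criterion for harvest readiness for every donor.
3. When the outgrowth is ready, remove the medium and lift the cells with TrypLE Select. About 7.5 minutes is a working time for this culture. Keep the digestion consistent between donors.
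4. Collect the suspension, leaving the tissue pieces behind, and wash the cells into staining buffer.
5. Count the viable cells and divide them between the test sample and your controls.
6. Stain with the CD105 antibody and viability dye according to their instructions, wash, and strain out any clumps before acquisition.
7. Gate on live single cells, set the positive boundary using your controls, and report the CD105-positive percentage for each donor.
8. Dispose of the explants and dishes through your human-tissue waste route.

Adding fibronectin after collection would only prepare a surface that you are about to throw away, and it could do nothing for cells already in the tube. Coat once, harvest once and book the cytometer as you intended.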